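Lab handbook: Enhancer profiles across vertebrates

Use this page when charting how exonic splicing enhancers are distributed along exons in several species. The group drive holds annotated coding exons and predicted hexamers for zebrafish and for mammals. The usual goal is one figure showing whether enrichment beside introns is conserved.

1. Compare every list's base composition with verified enhancers, because a species' own predictions can mislead. Zebrafish RESCUE-ESE motifs are unusually C-rich and A-poor.
2. Fit amino acid frequency against boundary distance (codons 2 to 34) to get an independent standard.
3. Rank-correlate those slopes with codon over-representation in the list. Expect a negative sign, since a positive one warns of flattened or inverted profiles.
4. When a list fails but slopes agree across species, use shared and human sets throughout, repeating step 3. Compare both, because their performance in fish is unconfirmed.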